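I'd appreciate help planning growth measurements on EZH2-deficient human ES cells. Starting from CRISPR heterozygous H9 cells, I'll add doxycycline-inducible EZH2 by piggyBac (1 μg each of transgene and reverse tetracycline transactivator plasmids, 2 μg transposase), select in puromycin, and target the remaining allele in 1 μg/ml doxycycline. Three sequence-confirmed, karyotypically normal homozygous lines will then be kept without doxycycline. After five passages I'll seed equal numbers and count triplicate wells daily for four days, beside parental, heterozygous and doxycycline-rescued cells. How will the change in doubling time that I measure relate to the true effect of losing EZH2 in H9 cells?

The main question is whether the cells really lack EZH2 once doxycycline is gone. Five passages give ample time to clear the induced protein and dilute inherited H3K27me3. Promoter leak could shrink the effect, but it would have to supply enough EZH2 to maintain substantial methylation through repeated divisions. Uninduced expression is usually a small fraction of the induced level, so that is unlikely across three lines, and a routine EZH2 and H3K27me3 blot would reveal it. The rescued cells also control for editing and clonal history.

Your measured change should therefore approximate the true effect of sustained EZH2 loss, most likely a longer doubling time that doxycycline largely restores.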